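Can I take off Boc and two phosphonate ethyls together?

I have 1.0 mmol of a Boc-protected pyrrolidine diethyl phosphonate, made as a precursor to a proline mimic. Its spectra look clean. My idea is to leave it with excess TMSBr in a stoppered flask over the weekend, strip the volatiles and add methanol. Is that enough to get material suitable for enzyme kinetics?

Best answer: I would put 3-mercaptopropyl silica and triethylamine in the flask before the TMSBr. Your esters will generate 2 mmol of ethyl bromide, which would spend the weekend beside a newly exposed amine. That can give the N-ethyl pyrrolidine without heat or added base, since dry TMSBr need not make enough acid to protonate all the nitrogen. Stripping the volatiles comes too late, and extraction probably won't separate the two amines.

The thiol turns ethyl bromide into a thioether on a filterable solid, presumably helped by the base. Use both, as triethylamine by itself could make matters worse. The precedent is limited to piperidines and doesn't prove both are essential, so treat these amounts as starting points and try a scaled-down portion.

1. Weigh dry silica carrying 3 to 4 mmol of thiol. At 1.2 mmol/g, 3.0 g supplies 3.6 mmol.
2. Add your substrate, 3.6 mmol of triethylamine and enough dry acetonitrile to stir freely under nitrogen.
3. Cool to 0 °C, drip in 8 mmol of TMSBr and let it reach room temperature.
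4. Run LC-MS on quenched samples until Boc and both esters are gone, allowing up to about two days. Silica consumes some TMSBr, so top it up if progress stops.
5. Filter, rinse with acetonitrile, concentrate and stir for an hour in aqueous methanol. Wash the silica with aqueous methanol too, to recover adsorbed product.
6. Remove triethylammonium salts by ion exchange or reversed-phase chromatography. Make the hydrochloride if you need better water solubility.

Then look for a mass 28 above your target, even if you see just one phosphorus peak. Leftover monoester has methylene protons near 3.9 ppm, whereas N-ethyl appears near 3.2 ppm. Take that spectrum after desalting, because triethylammonium looks similar. If N-ethyl persists, use more thiol and less time.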